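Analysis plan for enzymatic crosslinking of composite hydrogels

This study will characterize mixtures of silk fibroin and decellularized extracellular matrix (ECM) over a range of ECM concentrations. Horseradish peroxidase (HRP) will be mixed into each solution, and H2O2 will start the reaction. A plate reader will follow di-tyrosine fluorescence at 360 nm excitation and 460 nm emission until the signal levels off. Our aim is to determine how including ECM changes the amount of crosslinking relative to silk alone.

The essential control is ECM alone receiving both reagents. Under these conditions its background can decline for around ten minutes, and the decline grows with peroxide dose. An initial reading precedes that loss, while a control lacking peroxide never undergoes it. Subtracting either can make ECM curves negative, and strong silk fluorescence could conceal the same error in mixtures.

1. The plate will hold replicate wells of silk, every mixture, and ECM alone at every concentration used, all with the same HRP and peroxide doses. Additional ECM wells without HRP will measure drift.
2. Readings will be taken just before peroxide, immediately after it, and at intervals of five minutes or less. F(0) will be the pre-peroxide value unless dilution is appreciable, in which case it will be the next reading.
3. The silk curve, S(t), and each mixture curve, B(t), will be calculated as F(t) − F(0).
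4. For each ECM batch and concentration, we will locate the time of the lowest mean ECM-only reading, tmin. From then on, E(t) = F(t) − F(tmin). The loss, D = F(0) − F(tmin), will be reported separately. ECM crosslinking before tmin cannot be resolved.
5. We will plot B(t) beside S(t) + E(t). An excess could mean that silk lessens the background loss or that it crosslinks with ECM, and fluorescence cannot separate these possibilities. We will therefore not interpret mixture minus ECM as silk crosslinking.
6. We will add D to each mixture's plateau as a rough sensitivity check. Any conclusion that changes will be reported as unresolved.
7. Gelation will be tested independently, since ECM can gain fluorescence without setting.

Evidence for the dip is limited to one ECM source, and its size within mixtures is unknown. We will examine it in our material by varying peroxide in ECM-only wells with and without HRP. Should no dip appear, we will use ordinary baseline subtraction throughout.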